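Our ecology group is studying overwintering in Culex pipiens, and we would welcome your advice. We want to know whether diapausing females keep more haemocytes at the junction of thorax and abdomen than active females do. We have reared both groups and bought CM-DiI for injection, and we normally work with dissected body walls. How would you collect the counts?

Leave the mosquitoes whole for counting. Flight muscle torn during dissection takes up CM-DiI, and its glow hides haemocytes near the junction. Inject the dye, allow 20 minutes at 27°C, then chill each female and restrain her back upwards without squashing the thorax. Part the wings and promptly count a fixed region through the dorsal cuticle, checking visibility in both groups. The size of the effect in Culex is uncertain, so dissect a few afterwards and recount, looking for lost cells and newly bright muscle.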